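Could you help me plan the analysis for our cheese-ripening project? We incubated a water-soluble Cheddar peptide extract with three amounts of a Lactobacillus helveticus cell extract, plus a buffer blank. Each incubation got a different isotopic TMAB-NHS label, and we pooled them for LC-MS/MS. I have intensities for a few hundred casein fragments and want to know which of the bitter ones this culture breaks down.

Ordinarily you would equate lost signal with breakdown, but TMAB-NHS impurities can also consume peptides, unevenly between labels, by iodinating Tyr or His and cyanylating Cys. First, search for iodination (+125.897 and +251.793 Da) and cyanylation (+24.995 Da). Next, omit all fragments containing those residues, unmodified versions included, because those are the signals being drained. Score the others as 1 − treated/blank, requiring a dose trend. Measure important omitted bitter peptides label-free. Reagent lots may differ, so reinstate fragments only if identical blanks carrying each label agree and show negligible side products.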